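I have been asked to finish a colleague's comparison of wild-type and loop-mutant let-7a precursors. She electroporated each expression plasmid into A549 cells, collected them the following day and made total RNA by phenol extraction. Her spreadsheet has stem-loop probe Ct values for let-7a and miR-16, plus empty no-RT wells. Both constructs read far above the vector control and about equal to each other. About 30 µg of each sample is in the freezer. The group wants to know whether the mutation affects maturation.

Both plasmids carry the mature let-7a sequence, and I see no DNase step between electroporation and assay. Leftover plasmid could give signal whether or not the hairpin is ever processed, which would make a defective mutant look normal. The probe does not prevent that. Nor do her empty no-RT wells reassure me, since DNA mostly shows up in these assays only when reverse transcriptase is present.

I'll take two 5 µg portions per sample, one with 4 units of DNase I and one without, each in 20 µL with buffer and RNase inhibitor. They get an hour at 37°C, EDTA to 5 mM, 10 minutes at 75°C and then ice. After remeasuring, I'll reverse transcribe 10 ng.

Taking ΔCt as let-7a minus miR-16, I can estimate each sample's inflation as 2^(ΔCt treated − ΔCt mock). Only the treated values go into the maturation comparison.

I don't know that this particular assay is susceptible, as few have been checked. I'll therefore run each bare plasmid through everything, with and without DNase, which will also show whether digestion removes any signal.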